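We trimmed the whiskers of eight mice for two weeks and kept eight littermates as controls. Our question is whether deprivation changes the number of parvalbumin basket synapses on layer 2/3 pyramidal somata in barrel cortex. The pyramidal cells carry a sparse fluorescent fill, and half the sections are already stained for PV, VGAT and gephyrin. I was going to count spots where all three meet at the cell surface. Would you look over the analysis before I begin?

Take gephyrin out of your definition of a synapse. It is undetectable at about 20–35% of genuine inhibitory synapses on these somata, especially those with small boutons. If trimming merely lowered gephyrin content, your rule would report synapse loss.

1. Stain the remaining sections for PV, VGAT and GABA-A receptor α1, with gephyrin as a fifth channel.
2. Reconstruct each filled soma and mark all touching PV/VGAT boutons without viewing gephyrin. Try several size cutoffs, because strict ones preferentially discard negative boutons.
3. Count a synapse where α1 lies between the bouton and that soma, since contact alone admits bystanders. Choose the allowed distance using shifted-channel controls.
4. Go through every plane of each contact and record gephyrin as detected or undetected.
5. Compare appositions, confirmed synapses and gephyrin-positive fractions separately, by cell and mouse.

Controls should have around 100 appositions per soma, possibly with gephyrin at under half. Findings differ between laboratories, so validate this confocal rule by checking some negative contacts with array tomography or serial electron microscopy.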